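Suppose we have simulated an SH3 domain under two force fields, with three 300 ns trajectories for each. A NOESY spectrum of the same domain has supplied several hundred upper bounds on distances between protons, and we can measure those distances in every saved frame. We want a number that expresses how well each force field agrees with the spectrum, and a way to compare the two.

A cross-peak sums signal from an enormous number of molecules, each contributing according to an inverse power of its proton separation d. The measured distance is therefore effectively [mean(d^−p)]^(−1/p). Here p = 6, since our windows far exceed the tumbling time; windows up to about that time call for 3.

A run with effective distance r contributes in proportion to r^−p. Equal-length runs sample the population with equal weight, giving

R = [mean(r^−p)]^(−1/p).

Only distances beyond the bound contradict experiment, so for N restraints,

score = Σ max(0, R − bound)/N.

Short distances dominate, so R never exceeds the arithmetic mean of r. Averaging separate run scores can thus only match or overstate the pooled score.

This reasoning assumes that each peak was assigned to the right protons. When large violations gather on one residue, verify its assignment, rescore both force fields if warranted, and report both versions.

Finally, write score = force-field effect + protein effect + residual. More SH3 runs never sample another protein. Ranking therefore requires fitting this mixed-effects model, with protein random, to dozens of proteins, and repeating it for other metrics, which may disagree.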